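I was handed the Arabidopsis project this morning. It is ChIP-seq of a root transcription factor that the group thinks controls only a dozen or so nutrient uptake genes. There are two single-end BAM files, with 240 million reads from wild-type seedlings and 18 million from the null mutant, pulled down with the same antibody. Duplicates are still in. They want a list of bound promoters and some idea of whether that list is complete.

My instinct is one MACS2 run, but the ChIP is thirteen times deeper than the mutant. MACS2 scales for depth, yet scaling is not equivalent to having fewer reads, and I could lose about half the sites. That warning rests on thin evidence, so I will also call the whole file and see.

I need five random subsets near the mutant's depth, drawn before deduplication. Running `samtools view -b -s 1.1`, then 2.1 through 5.1, gives 24 million reads apiece. Each gets called against the mutant at q = 0.05. If the whole file finds fewer peaks, it won't define my list.

How will I judge completeness? I'll get fragment length L from strand cross-correlation and repeat the subset calls with `-p 0.001 --scale-to large --nomodel --extsize L`. Those lists will be mostly noise, so I'll run irreproducible discovery rate (IDR) analysis on all ten pairs and keep whatever consistently passes 0.01. Agreement with the default calls would suggest that the cutoff isn't hiding sites. Otherwise I'll try other depths.

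My subsets share one library's artifacts, so I should request ChIP-qPCR against the mutant too.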